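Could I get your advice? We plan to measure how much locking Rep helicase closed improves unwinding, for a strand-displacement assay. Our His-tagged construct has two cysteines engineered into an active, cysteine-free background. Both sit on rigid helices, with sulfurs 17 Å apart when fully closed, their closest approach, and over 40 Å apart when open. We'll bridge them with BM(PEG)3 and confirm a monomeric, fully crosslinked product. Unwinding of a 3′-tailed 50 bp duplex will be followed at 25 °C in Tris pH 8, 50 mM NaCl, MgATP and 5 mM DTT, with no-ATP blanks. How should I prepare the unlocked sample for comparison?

The comparison sample should share everything with the locked protein except the bridge, which points to the same double-cysteine preparation. Wild-type Rep or the cysteine-free parent would mix the effect of the substitutions into that of locking. The question is whether leaving those two thiols free could make the control behave as something other than unlocked Rep.

The most damaging possibility would be a spontaneous disulfide that holds it closed and shrinks your apparent improvement. However, a disulfide needs the sulfurs about 2 Å apart, and yours come no nearer than 17 Å, on rigid helices that cannot flex enough to close the gap. Disulfides between molecules are geometrically possible, and would matter because Rep unwinds much better when several copies cooperate, but 5 mM DTT at pH 8 should keep exposed cysteines reduced. Capping with N-ethylmaleimide therefore has nothing useful to prevent.

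Could the DTT instead undo the lock and make the samples converge? BM(PEG)3 forms thioethers, which DTT does not reduce, and maleimide exchange is far too slow to matter during an unwinding run at 25 °C. The attached linker might have some local effect of its own, but two monofunctional caps would imitate that imperfectly and could hinder domain motion themselves.

That leaves handling and concentration. Solvent exposure, incubation and cleanup can all cost activity, so untouched stock would be an unfair reference. Unlocked monomers should also struggle with 50 bp, making their signal depend strongly on how many load onto each tail. Your improvement will therefore apply to the enzyme and DNA concentrations you choose, and a weak control signal would be unsurprising.

I would use a plain mock reaction, and I am confident it is sufficient. Split one reduced batch, give one half BM(PEG)3 and the other the same volume of solvent, and take both through identical incubation, DTT quench and cleanup. Then assay them side by side at equal protein concentration in the buffer you describe, leaving the control's cysteines uncapped.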